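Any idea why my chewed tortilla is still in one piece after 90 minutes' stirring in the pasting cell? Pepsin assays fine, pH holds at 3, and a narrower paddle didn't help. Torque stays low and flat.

Most likely the bolus is riding round with the paddle, with nothing stationary to break against. That fits the low, flat torque, and a narrower paddle only gives it more room. Pepsin won't do much to a lump held together by starch, and salivary amylase stops working at pH 3.

Refit the standard paddle, dye a bolus and watch briefly. If it circles, fix three evenly spaced vertical plastic strips, about 1 mm thick, inside the cup, leaving about 1 mm clearance. Check the paddle turns freely, redo your baseline and treat viscosities as comparative. Expect brief spikes, probably fragments catching. Their disappearance is a rough guide to breakdown, which you can confirm by sieving.

If it sits untouched, try a wider or lower paddle. If it gets struck but survives, it's too cohesive for stirring, so load it as roughly 5 mm pieces.

Failing that, digest it in a bag at 37 °C, squeezing about three times a minute, and use the cell only for viscosity.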